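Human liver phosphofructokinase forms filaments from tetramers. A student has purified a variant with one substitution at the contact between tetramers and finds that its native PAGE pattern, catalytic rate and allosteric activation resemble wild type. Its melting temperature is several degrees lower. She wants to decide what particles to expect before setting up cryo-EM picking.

An assay sums over active sites, so rate = p × a + (1 − p) × b, where p is the polymerized fraction and a and b are the filament and free-tetramer rates. When a ≈ b, p drops out, with or without activator. Gel bands cannot supply p on a grid either. That leaves the altered contact and lower stability, which warn of disassembly without proving it. She should therefore blob-pick tetramers and their pairs first, in boxes 1.5–2 times their length, without helical symmetry, and trace filaments only if screening reveals them.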